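A microbiologist who buys yeast labelled "wild type" naturally expects it to make its own amino acids at full speed. But the Pichia strain X-33 carries a faulty enzyme for making histidine. Without that nutrient it grows slowly, and its sluggish pace can be recorded as the species' best.

The trouble reaches well beyond yeast. A stock's label records what someone selected it for, and leaves most of its biology unexamined.

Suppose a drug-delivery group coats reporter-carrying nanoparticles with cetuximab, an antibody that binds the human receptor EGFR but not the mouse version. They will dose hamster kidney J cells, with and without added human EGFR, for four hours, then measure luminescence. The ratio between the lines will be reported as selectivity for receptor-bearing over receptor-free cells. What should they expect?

"Receptor-free", like "wild type", is a description taken on trust, and any departure from it will be booked as an experimental result. The yeast lacks something it is assumed to have, whereas these cells may have something they are assumed to lack. The remedy is therefore to obstruct an activity, where the yeast needs a supplement.

J cells do stain with an antibody against human EGFR. They can also yield about a hundredth of the engineered line's signal by a route that cetuximab blocks, probably hamster EGFR. The evidence is narrow, and nanoparticles need their own test, but the group should expect a ratio that may seriously understate selectivity.

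To find out, they should dose both lines with and without excess free cetuximab, about 80 µg/mL, present from an hour beforehand. Once vehicle blanks are removed, blocked engineered cells provide the proper denominator. Any reproducible drop in the parental cells marks delivery that should not be called nonspecific.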